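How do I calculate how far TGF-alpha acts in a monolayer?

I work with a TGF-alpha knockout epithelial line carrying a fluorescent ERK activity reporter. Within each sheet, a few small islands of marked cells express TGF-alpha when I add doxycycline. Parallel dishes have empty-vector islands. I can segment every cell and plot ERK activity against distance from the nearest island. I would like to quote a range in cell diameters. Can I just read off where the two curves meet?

That could give too large a number. Overexpressing islands might crowd or pull on the sheet, changing ERK in cells that never received TGF-alpha. You need to see what the same transgene does when its receptor, EGFR, is absent.

1. Set up four matched conditions. Keep your current pair, and add EGFR knockout sheets with expressing islands and with empty-vector islands. Make those islands from EGFR knockout cells too, and give everything doxycycline. Don't reuse your existing baseline, because losing the receptor can itself change resting ERK activity. This new pair matters more than a wild-type positive control.

2. Number the rings of cells outward from each island using actual cell contacts. Leave out cells sandwiched between islands, since their source is ambiguous.

3. Analyse with the labels hidden, producing one mean per ring per independent culture. Start with at least five cultures per condition, and let their variance determine how many more you need for a faint response.

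4. For each ring, work out (expressing − empty vector) in the ligand knockout, minus (expressing − empty vector) in the receptor knockout. Calculate confidence intervals across cultures. Quote the outermost ring with a clearly positive remainder, as long as the rings inside it respond too.

5. Inspect the first ring in the receptor knockout. Clear activation there suggests leftover receptor or another route, which you should resolve before trusting the control.

6. If you suspect that cells pass the response along, compare outer cells with their inner neighbours. Outer activity that is independent of those neighbours argues against relay. Correlation alone won't prove relay, since shed ligand can diffuse.

The subtraction assumes that nonspecific effects are similar in both knockouts. Be careful here, because some mechanical ERK responses themselves need EGFR and would be missing from the control. Show both differences alongside the final curve, and remember that a small sample cannot exclude a weak distant response.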